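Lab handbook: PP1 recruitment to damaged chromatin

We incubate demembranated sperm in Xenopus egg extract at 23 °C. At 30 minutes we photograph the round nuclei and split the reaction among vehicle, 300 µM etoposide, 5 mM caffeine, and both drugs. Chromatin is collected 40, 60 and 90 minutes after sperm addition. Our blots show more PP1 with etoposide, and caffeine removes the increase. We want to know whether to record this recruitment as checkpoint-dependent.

The etoposide goes in after the nuclei have formed. When it goes in with the sperm, it traps topoisomerase II on decondensing chromatin, stunts the nuclei and lowers bound Cdc7 independently of the checkpoint. Here assembly took place without the drug, so the usual caffeine comparison is appropriate and the schedule can stay as it is.

1. File the photographs with the blots. They document that nuclei had formed before treatment, which matters because extracts differ in speed.
2. Quantify PP1 from unsaturated exposures, and divide each value by a chromatin loading control such as a histone. This corrects for uneven recovery of the pellets.
3. Compare etoposide with vehicle at each collection time. Chromatin composition changes during replication, so only samples of the same age belong together.
4. Compare both drugs with caffeine alone. This allows for any effect that caffeine has on undamaged chromatin.
5. Confirm checkpoint activation with a routine marker such as phosphorylated Chk1. The marker should rise with etoposide and fall with caffeine, showing that both drugs worked.
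6. Record the recruitment as caffeine-sensitive and consistent with checkpoint dependence. Reversal supports a requirement for the checkpoint, although it does not establish that the checkpoint is sufficient.
7. If you also probe Mcm4, divide its band into equal upper and lower halves and calculate percentage hyperphosphorylation as 100 × upper signal / total signal. Expect a value near the control. Cdc7 normally phosphorylates Mcm4 faster than PP1 reverses it, so an unchanged shift does not contradict the PP1 result.
8. Repeat with another batch of extract. Findings on this pathway are mixed between laboratories, so check that the pattern holds in our hands.

These samples need no extra series of addition times. Go ahead with the ordinary interpretation.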